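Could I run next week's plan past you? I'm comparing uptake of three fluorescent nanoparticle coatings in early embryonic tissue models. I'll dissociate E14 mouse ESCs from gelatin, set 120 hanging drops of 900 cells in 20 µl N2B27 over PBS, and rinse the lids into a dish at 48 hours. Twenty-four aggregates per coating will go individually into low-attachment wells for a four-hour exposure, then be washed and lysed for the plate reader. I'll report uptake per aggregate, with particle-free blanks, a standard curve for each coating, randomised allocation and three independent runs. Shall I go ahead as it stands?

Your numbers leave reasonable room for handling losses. Having enough aggregates does not make them equivalent, though, and uptake per aggregate treats each as the same amount of tissue. If a drop's cells formed four clumps instead of one, each would have about 40% of the surface of a single aggregate, a difference that could rival any coating effect. So it matters whether cells in a serum-free drop reliably merge.

First principles won't settle that. Limited experimental evidence indicates that about 900 mouse ESCs in an N2B27 drop typically give several unequal aggregates, although drops with serum and LIF give one. The observation is only qualitative, but it means you risk a much wider size spread than your seeding suggests. Looking at ten intact drops before pooling would show it.

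I wouldn't run it as it stands. Form the aggregates in non-adherent, round-bottomed wells, where cells in N2B27 do tend to coalesce, and check for one per well at 48 hours before randomising them to coatings.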